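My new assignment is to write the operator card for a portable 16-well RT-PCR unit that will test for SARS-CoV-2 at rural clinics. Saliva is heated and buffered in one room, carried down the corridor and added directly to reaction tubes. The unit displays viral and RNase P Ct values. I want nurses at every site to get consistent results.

My instinct is to write "shake before use," but stirred-up saliva solids can delay amplification enough to produce false negatives. The card will say, "After carrying the buffered tubes, stand them upright for at least five minutes. Pipette from the top without mixing."

Reports of the benefit vary, so I will first try spiked salivas both shaken and settled on this unit. I will also warn that some settled samples lose viral signal despite normal RNase P, so nurses should swab anyone who tests negative but seems infected.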